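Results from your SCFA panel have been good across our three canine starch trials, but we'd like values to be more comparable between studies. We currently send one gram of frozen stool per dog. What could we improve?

The most useful addition is dry matter on every stool, so results can be expressed per gram of both dry and wet feces. Water content varies with diet and can create or hide a difference. Mix the whole stool, then send the usual gram plus a backup, and dry a separate 2 to 5 g to constant weight at 105°C. Keep the SCFA portion wet, because drying loses volatile acids.

Next, standardize handling, since fermentation continues after defecation. Collect within 15 minutes, keep on ice, and freeze in tightly capped tubes within an hour, ideally at minus 80°C. Ship on dry ice and avoid thawing. If prompt freezing is impractical, acid preservation works, but agree on the method with us first and use it throughout.

Sampling on three consecutive days at a consistent time after feeding will reduce daily noise, and you can pool equal weights to keep assay costs unchanged. Use the same adaptation period, usually at least 14 days, and record stool score, pH and intake.

To link studies, freeze many aliquots of one pooled stool and include two or three in every shipment. A shared control diet helps with differences between dogs and sites. For your three completed trials, compare acetate, propionate and butyrate as molar percentages of the total, which needs no new analysis.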